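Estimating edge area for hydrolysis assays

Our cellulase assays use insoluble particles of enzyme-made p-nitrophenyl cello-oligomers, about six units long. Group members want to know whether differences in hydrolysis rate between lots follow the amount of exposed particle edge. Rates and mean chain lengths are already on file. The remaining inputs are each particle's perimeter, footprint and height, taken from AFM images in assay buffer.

1. Use freshly cleaved, untreated mica, because the calculation depends on outlines. Graphite tends to give rounded, badly tracked features of nearly the same height as the rigid sheets on mica, so checking thickness will not protect your result.
2. Spread 60 µL of a 4 mg/mL aqueous suspension over 1 cm² and air-dry for 16 hours at room temperature. Dilute adsorption without drying has not been validated.
3. Rinse with deionised water to remove loose material, and clear droplets with gentle carbon dioxide.
4. Let a hydrophobic border set to retain the liquid, then add 220 µL of 50 mM sodium acetate, pH 5.0.
5. Tap lightly with a soft, sharp probe (0.25 N/m, 5 nm radius), since sheets can shift.
6. Select isolated sheets whose outlines repeat on retrace and rescanning, because overlaps hide edges.
7. Calculate edge area as perimeter × height, and edge area per volume as perimeter ÷ footprint.

Label the results as applying to mica-bound, dried and rehydrated particles. Evidence for this preparation is limited, and particles in the assay tube may differ.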